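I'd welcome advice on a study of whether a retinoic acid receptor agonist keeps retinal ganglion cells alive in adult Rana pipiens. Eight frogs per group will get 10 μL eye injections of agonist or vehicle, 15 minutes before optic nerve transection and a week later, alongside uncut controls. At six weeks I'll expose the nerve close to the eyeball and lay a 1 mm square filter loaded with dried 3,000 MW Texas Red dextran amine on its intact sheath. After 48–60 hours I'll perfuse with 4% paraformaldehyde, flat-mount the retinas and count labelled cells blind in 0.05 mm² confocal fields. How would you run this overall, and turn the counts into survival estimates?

The obvious reading is that labelled cells are survivors, so density in each cut group divided by density in uncut controls estimates survival. That requires the tracer to fill nearly every living ganglion cell.

Could it miss many? Time is not the difficulty, since 48–60 hours is ample for a small dextran to travel a few millimetres. Entry is. Dextran amines load efficiently through freshly damaged axons, and your filter sits on an intact sheath. The axons cut six weeks earlier will have sealed, and those in controls were never opened. Expect sparse, patchy or absent labelling, governed largely by accidental damage. Dividing by controls won't rescue this, because scarred and normal nerves may admit tracer differently.

At six weeks, open the sheath and cut the nerve completely between the eye and the original lesion, sparing the retinal blood supply. Put the filter directly against the fresh stump on the eye side, doing the same in controls. Confirm dense, even filling in a few normal frogs first.

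Sample matched eccentricities in all four quadrants, divide counts by 0.05 for cells per mm², and average within each frog. Express each frog's density as a percentage of the uncut mean, checking that retinal areas are similar, then compare agonist with vehicle using eight animals per group.

With the fresh cut, those percentages estimate survival. With the sheath intact, they do not.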